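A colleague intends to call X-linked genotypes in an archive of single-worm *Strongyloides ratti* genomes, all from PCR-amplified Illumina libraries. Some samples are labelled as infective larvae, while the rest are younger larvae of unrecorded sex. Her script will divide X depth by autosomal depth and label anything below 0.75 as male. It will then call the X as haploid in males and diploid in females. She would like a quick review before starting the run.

Run the infective larvae first, and see where their ratios fall. They are all XX, so they show what a female looks like in this archive. With this type of library, such larvae average near 0.7, which is below the proposed cutoff. The script could therefore label many females as male, and haploid calling would erase their real heterozygous X sites. The archive's own value is the one to trust, since 0.7 reflects just one dataset and the picture changes from lab to lab.

Call the average female ratio b. Males should lie near b/2 if they share the bias, making 0.75 × b a reasonable trial cutoff, though its error rate is not known. Confirm that the reference larvae share the other samples' protocol, and add known females of the younger stage if possible. Compare X and autosomal depth at equal GC content too, and inspect the mapping if a gap remains.

If b is close to 1, she can run the script unchanged. If it is lower, she should rescale the cutoff and hold borderline worms out of X genotyping.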